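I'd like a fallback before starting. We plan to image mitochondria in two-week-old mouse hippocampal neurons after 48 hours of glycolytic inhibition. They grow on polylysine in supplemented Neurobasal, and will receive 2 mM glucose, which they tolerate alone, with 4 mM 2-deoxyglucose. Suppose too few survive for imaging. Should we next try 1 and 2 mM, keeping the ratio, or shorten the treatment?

Notice that your glucose level earned its reputation without the inhibitor present. A factor can seem unimportant under easy conditions and become decisive under load. In isolated mouse colon, blocking the peptide substance P leaves nerve responses to brief inflation unchanged, but reduces those to long, strong inflation, probably because only then is much released.

Your glucose-only cultures are the brief inflation. They understate how much sugar inhibited neurons need, so you could blame the drug dose, dilute everything, and finally decide that two days of inhibition is impossible.

The direction to move is a particular fact about these cultures. At 1:2, death over 48 hours increases as the concentrations fall, so expect 1/2 mM to be worse despite containing less inhibitor. A minimum glucose flux may explain this, though that is untested.

Keep your 48 hours and go up to 10 mM glucose with 20 mM 2-deoxyglucose, which can leave survival at control levels. Give controls 10 mM glucose with 20 mM mannitol. Count propidium iodide-positive nuclei as a fraction of Hoechst-positive nuclei through 72 hours, and check that NADH/NAD+ falls after about two hours in the same mixture.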